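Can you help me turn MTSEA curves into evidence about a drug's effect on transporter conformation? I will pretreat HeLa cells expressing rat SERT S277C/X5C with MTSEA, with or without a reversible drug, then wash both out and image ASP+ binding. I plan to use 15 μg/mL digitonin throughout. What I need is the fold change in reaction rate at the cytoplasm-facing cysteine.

Raise digitonin to 25 μg/mL before collecting curves. At 15 μg/mL, even 5 mM MTSEA removes only about half of binding because modification is incomplete in poorly permeabilized cells. Rates fitted there would mix reagent delivery with the cysteine reactivity you want to compare.

With and without drug, apply 1 μM to 5 mM MTSEA in digitonin for five minutes at 22 °C. Wash, add 10 μM ASP+ for five minutes, and rinse rapidly three times. Image membrane binding only, since this detergent dose nearly abolishes uptake. Subtract the 10 μM fluoxetine background and normalize each series to its own MTSEA-free wells, matched for drug and detergent. Include the X5C parent, which should be inhibited a few hundred times more slowly than the drug-free mutant.

The drug-free mutant curve should reach complete inhibition. Calculate k = ln(2)/(300 s × IC50), with IC50 in molar units. Report the rate with drug divided by the rate without it, both at 25 μg/mL, and base your conformational argument on that ratio.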